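Detergent extraction is meant to reveal how firmly a protein associates with membrane rafts. In the cold, however, even weak association suffices to resist extraction, and mutants resemble controls. Near 20°C, the weak association can give way while the normal one holds.

Cell shape is a similarly forgiving test of contraction. Blood platelets whose myosin motors are mildly inhibited pull much less but look normal, probably because little myosin is needed to build their scaffolding. In each case, passing demands too little.

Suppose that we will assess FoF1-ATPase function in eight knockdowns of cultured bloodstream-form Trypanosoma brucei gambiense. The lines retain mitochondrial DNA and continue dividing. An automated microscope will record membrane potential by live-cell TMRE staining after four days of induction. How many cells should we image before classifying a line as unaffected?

Here too, a signal that may saturate early is being used to certify its source. Staining corresponds to the insoluble protein or the well-shaped platelet. In laboratory T. brucei, it can survive loss of over 90% of a subunit. If this subspecies is alike, no cell count will prevent false negatives.

The sharper test in laboratory strains is sensitivity to carboxyatractyloside, which blocks mitochondrial ATP import. On sparse evidence, EC50 falls tenfold or more, against about twofold for the direct inhibitor oligomycin. The reason is unproven. Pilot both here on a known subunit knockdown, using ten threefold dilutions and reaching millimolar carboxyatractyloside. Base replication on the resulting shift and scatter.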